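Two groups of listeners, the same sounds, and the same network layer best matches their auditory cortex. Then the analyst switches to a metric that doesn't reweight the network's features, and another layer wins. I would have trusted that replication.

I've also been reading about vesicle fusion, where a reproducible fluorescence signal can shrink when the two vesicle populations trade dyes, possibly because dye transfers without fusion. In both, the repeats never disturb the decision that matters.

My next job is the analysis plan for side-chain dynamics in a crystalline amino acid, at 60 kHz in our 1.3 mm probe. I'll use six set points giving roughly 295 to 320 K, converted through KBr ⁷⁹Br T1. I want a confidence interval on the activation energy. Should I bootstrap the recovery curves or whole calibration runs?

Either way I'd be resampling within one thermometer, my equivalent of one metric or one dye arrangement, so the interval could be far too narrow.

At these temperatures, T1 and the KBr shift can differ by about 10 K, cause unknown. T1 can overstate the span by half even when it matches the set points, leaving my barrier too small. Results elsewhere are mixed, so I have to look for myself.

Before any bootstrap, I'll record both bromine observables and sealed neat methanol at three set points, with unchanged spinning and flows. If a second method backs methanol's span within 1–2 K, I'll use that scale. If no two agree, I'll fit on each and quote the range.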